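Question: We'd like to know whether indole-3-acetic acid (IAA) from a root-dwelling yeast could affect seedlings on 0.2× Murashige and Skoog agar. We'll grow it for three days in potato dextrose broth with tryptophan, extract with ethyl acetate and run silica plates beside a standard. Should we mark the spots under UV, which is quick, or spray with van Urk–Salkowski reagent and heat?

Best answer: Marking dark spots records little except how far things moved. Distinct substances can move identically, and people then see the one they hoped for. Protein chemists get caught when a six-subunit complex leaves a sizing column just where the published four-subunit form should. Any UV-absorbing yeast product level with your standard would likewise be counted as IAA, exaggerating the case for auxin.

Choose the spray, since colour gives you a second property. Also reconsider the culture. Known Trichoderma producers can yield no detectable IAA in dilute plant medium, for unknown reasons, and can make another compound that runs with it. Your yeast may or may not do likewise.

To find out, grow it in liquid seedling medium beside the broth, each with and without 10 mM tryptophan. A real IAA spot should match the standard's colour and intensify with tryptophan. Then give DR5::GUS auxin reporter seedlings each extract for 24 hours. A positive from broth alone won't support production on your plates.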